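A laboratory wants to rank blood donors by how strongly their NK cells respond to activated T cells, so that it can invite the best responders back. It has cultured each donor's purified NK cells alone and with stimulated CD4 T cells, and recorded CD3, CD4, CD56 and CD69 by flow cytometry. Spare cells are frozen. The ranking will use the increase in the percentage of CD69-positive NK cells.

During co-culture, NK cells can acquire CD3 and appear CD4-dim, so a double-negative gate excludes some fraction f. If retained and excluded cells are R and E percent CD69-positive, the true percentage is (1 − f)R + fE. The gate reports R, giving an error of f(R − E).

Contact probably raises E, although this needs checking, and differences in f could reorder donors. Recovering both groups requires an identifier applied before contact. Repeat the cultures, labelling purified NK cells with CFSE before mixing, and rank using all live, dye-positive singlets. Report each donor's f.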